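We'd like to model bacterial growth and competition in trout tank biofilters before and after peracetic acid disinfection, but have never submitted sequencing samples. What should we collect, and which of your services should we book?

Ask for DNA extraction, 16S amplicon sequencing (V4, 2 x 250, about 50,000 reads per sample) and total 16S qPCR or digital PCR, confirming availability with the facility before collecting. Sequencing gives only proportions, and growth models need absolute abundances. Get totals for every sample, since disinfection may cause large swings in load, which can make even relative growth rates unreliable when fitted from proportions alone. Add shotgun metagenomics on a subset if you need functional genes or want to distinguish comammox from other Nitrospira.

Collect biofilter carriers, ideally from at least three treated and three untreated independent systems. I'd sample three times in the week before dosing, then at 6 hours and days 1, 2, 4, 7, 10, 14, 21 and 28. Take three carriers from consistent positions each time, record their surface area, drain them and freeze promptly in sterile tubes at −80 °C. Ship on dry ice, or use a DNA preservative if freezing is difficult. For suspended bacteria, also filter 250 to 1,000 ml through a 0.2 µm membrane, recording the volume.

Quench residual disinfectant with thiosulfate and catalase, and include field blanks, extraction blanks and a mock community. Log peracetic acid dose and residual, ammonia, nitrite, nitrate, pH, oxygen, temperature and feeding.

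DNA from killed cells can hide the initial decline, so ask about PMA treatment, which must precede freezing or preservation. Send a few pilot carriers first to check yield.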